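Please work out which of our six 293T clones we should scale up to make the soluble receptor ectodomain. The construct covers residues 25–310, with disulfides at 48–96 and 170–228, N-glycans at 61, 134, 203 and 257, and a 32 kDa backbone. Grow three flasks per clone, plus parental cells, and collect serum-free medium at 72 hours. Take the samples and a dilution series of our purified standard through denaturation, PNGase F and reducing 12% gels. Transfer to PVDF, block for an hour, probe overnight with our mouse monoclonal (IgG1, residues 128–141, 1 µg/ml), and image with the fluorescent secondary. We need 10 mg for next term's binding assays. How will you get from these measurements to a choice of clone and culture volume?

I can turn band intensity into mg/L using the standard curve, provided the samples fall within its linear range. PNGase F should collapse the glycoforms to about 32 kDa, parental medium will reveal cross-reacting bands, and triplicate flasks will show whether a lead exceeds culture variation.

My antibody's epitope does contain the glycan site at 134, though. PNGase F converts a glycosylated asparagine to aspartate, while an unoccupied site stays asparagine. If the antibody needs that asparagine, I would mostly detect molecules that never carried the glycan. A bright clone could then be a poor glycosylator rather than a good producer. Treating the standard identically only corrects this if its occupancy matches, and replicates would simply repeat the bias. I don't know whether this residue matters to binding, but the blot alone cannot tell me. A total-protein stain would be independent of the epitope and should be readable in serum-free medium.

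A strong band could also come from disulfide-linked aggregates, which become indistinguishable from good monomer once reduced. Secretory quality control makes that a smaller risk, but I need usable protein for binding assays, and looking costs only a few lanes.

I'll therefore run concentrated, deglycosylated medium on a Coomassie gel beside the standard, parental medium and an enzyme-only lane, using a tagged PNGase F that I can remove because it migrates near my protein. If stain and blot disagree, I'll trust the stain. I'll also run the best two clones without reductant and choose the one giving more monomer. The volume will be 10 mg divided by the product of monomer titre and recovery, so 5 mg/L at an assumed 50% recovery would mean 4 litres under the same culture conditions.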